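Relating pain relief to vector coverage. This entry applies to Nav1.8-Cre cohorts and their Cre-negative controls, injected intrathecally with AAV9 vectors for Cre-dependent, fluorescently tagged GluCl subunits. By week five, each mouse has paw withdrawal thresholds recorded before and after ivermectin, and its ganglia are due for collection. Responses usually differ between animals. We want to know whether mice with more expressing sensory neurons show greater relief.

Estimate each animal's coverage by amplified in situ hybridisation for the tag's mRNA before fitting any relationship. Tagged GluCl can be too dim to classify even after immunostaining, and unreliable counts can hide a real correlation.

1. Hybridise pretreated, fixed cryosections with a sequence-matched eGFP probe for two hours at 40°C, then amplify, develop and counterstain neurons. This bypasses low protein abundance.
2. Include a positive-control probe, so that degraded RNA is not mistaken for poor coverage.
3. Process and image negative-probe sections identically. Use their mean neuronal intensity plus two standard deviations as the cutoff, so that background decides it.
4. Calculate positives divided by total for about 300 or more neurons per mouse to limit sampling noise.
5. Score injected Cre-negative controls, because leak only appears where virus was given.
6. Plot each mouse's change in withdrawal threshold against its fraction. Interpret cautiously, as the probe reports either subunit and function requires both.

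How much antibodies miss has not been measured. Stain neighbouring sections if you need to know.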